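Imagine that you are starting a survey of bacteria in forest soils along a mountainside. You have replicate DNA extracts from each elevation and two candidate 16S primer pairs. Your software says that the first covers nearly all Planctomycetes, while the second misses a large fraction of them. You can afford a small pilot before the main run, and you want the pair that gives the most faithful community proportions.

Most of you expect the second pair to give too few Planctomycetes. It could give too many.

Think of PCR as a race. Multiply each group's starting share by its fold amplification, then divide by the sum of those products. That is its read share. Anyone faster than the average gains ground, and a database percentage doesn't tell you who is running in your tube. Mismatches near the 3′ end can certainly slow a group, but forgiving annealing or worse-matched rivals could leave it ahead.

So spend your pilot this way. Sequence identical replicated extracts with both pairs, using your final cycling conditions. On that same DNA, measure Planctomycetes, the dominant groups, and total bacteria by qPCR. Convert copies to shares, and divide read shares by qPCR shares. Look as hard above 1 as below it, allowing for replicate spread. Choose on that agreement, together with richness at equal depth, repeatability, and few organelle reads. A mock community can help settle disputes, since qPCR also uses primers.

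Finally, compare both weighted scores and raw mismatch counts with your reads. The simpler count may do better, though that is far from settled.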